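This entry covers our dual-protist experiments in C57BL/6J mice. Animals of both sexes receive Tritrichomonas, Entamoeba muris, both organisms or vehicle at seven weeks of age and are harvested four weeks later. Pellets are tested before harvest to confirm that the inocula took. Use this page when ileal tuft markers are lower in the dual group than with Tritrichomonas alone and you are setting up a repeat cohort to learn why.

Measure Tritrichomonas in the cecum before proposing altered metabolism or immune suppression. Fecal copies can remain unchanged while cecal burden falls, and cecal burden is what tracks tuft transcripts.

1. Take cecal contents, feces and distal ileum from every mouse, including all controls, so that burden and response are paired. Do not rely on ileal contents, where qPCR often fails or scatters widely.
2. Extract DNA from about 150 mg of contents or feces. Bead-beat, heat at 95°C for five minutes, and bead-beat again to lyse the cells thoroughly.
3. Run ribosomal DNA qPCR for each protist against purified amplicon diluted from 10⁷ copies downward. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, because genome content differs between life stages.
4. Plot Pou2f3 and Sucnr1 against cecal copies and, separately, fecal copies. This shows which sample follows the response in your animals. Cecal succinate is no substitute, since it can stay high as the response weakens.
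5. Fit expression against cecal burden, group and sex. A shared line supports a burden explanation, whereas a gap at comparable burdens suggests an additional mechanism.
6. Count DCLK1-positive cells along a whole distal intestinal roll to check that cell numbers agree. Examine sexes separately, because females may mainly gain tuft cells and males gut length.
7. Give separate mice 100 mM succinate in drinking water for four weeks, with and without E. muris, to test host responsiveness. This high dose could mask partial inhibition.
8. If the cecal data agree, write that the weaker response was associated with lower cecal burden. With feces alone, call reduced burden the leading untested explanation.

The evidence is limited and correlational. Reduced ileal succinate, microbiota changes and suppression remain possible, and genus-level qPCR cannot separate succinate secretors from nonsecreting species or pseudocysts.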